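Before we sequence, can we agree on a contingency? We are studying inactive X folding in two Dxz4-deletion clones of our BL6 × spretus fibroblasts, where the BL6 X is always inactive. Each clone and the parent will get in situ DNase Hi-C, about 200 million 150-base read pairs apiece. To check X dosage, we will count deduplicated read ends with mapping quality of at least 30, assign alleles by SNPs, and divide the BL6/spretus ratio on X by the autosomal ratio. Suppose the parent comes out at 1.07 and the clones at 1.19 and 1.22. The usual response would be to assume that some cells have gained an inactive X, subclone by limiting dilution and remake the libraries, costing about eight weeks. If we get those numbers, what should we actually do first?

Relative to the parent, the clones would be up by about 11% and 14%. If read counts measured copy number faithfully, that would correspond to an extra inactive X in roughly one cell in seven to nine. This is possible in cultured fibroblasts, but a gain in a founding cell should nearly double the ratio. The explanation therefore needs both clones to have become mosaic to a similar degree.

Counting noise is negligible at this depth. Mapping bias towards BL6 could contribute to the parent's 1.07, but the same SNPs and filters apply to all three lines, so it should largely cancel. The deletion itself removes too little sequence to matter and would lower the BL6 count. Autosomal copy changes could shift the denominator, although a single gain or loss would typically move it by only a few percent.

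The more serious issue is that these reads come from DNase cutting and ligation within fixed chromatin. Very light digestion strongly favours accessible DNA, while exhaustive digestion erodes that preference but destroys the fragments needed for ligation. A usable library requires partial digestion, so recovery can still depend on chromatin state. Deleting Dxz4 is expected to alter the folding of the inactive X, which here is always the BL6 copy. A modest change in its cutting or ligation efficiency could raise the ratio in both clones with no extra chromosome, and autosomal normalisation would not remove it. That explanation is unproven, but it accounts naturally for the clones agreeing. If it is right, eight weeks of subcloning would reproduce the same numbers.

It is clear that these ratios alone would not establish a gain, though their cause would remain uncertain. The first step should be DNA FISH for the X on the existing parent and clones, near the passage used for the libraries, scoring several hundred nuclei each with an autosomal probe to distinguish polyploid cells. That takes days. Keep the libraries, and subclone only if the clones show a corresponding excess of cells with an extra X.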